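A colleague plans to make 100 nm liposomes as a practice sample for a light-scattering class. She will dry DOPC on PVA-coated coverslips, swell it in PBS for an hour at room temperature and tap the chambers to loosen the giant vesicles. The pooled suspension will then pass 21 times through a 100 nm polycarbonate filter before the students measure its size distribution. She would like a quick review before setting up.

The plan is sound. Tapping does release dense clusters when DOPC has been swollen on PVA in PBS, and that matters whenever the goal is to observe giant vesicles one at a time. Such work calls for gentle pipetting just above a lightly loaded film.

Her whole harvest, however, goes through an extruder. The filter breaks giant vesicles into small liposomes whether they arrive singly or in groups, and the students will measure only what comes out. She should tap the chambers, pool the suspension and extrude as planned.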